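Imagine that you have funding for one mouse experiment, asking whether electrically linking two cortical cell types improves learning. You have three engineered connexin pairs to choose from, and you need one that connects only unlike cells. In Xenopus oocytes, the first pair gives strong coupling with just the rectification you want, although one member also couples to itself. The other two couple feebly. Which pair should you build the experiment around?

Crossing off the first pair now could cost you your best tool. Self-coupling in oocytes can be undetectable in mammalian cells and animals. We don't know why or how often, and the evidence is slim, so you check. Test docking in mammalian cells, confirm that the proteins reach the membrane, and record from cell pairs lacking Cx43 and Cx45. If the partners couple while each alone stays at background, with error bars that exclude a meaningful leak, go forward, including same-variant controls in your mice. If self-coupling persists in mammalian cells, then you redesign.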